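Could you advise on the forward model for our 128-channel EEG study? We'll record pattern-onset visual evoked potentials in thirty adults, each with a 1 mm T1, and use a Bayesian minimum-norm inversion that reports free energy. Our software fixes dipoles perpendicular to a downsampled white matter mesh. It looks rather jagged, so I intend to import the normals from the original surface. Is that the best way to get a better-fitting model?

Run a small comparison first, and include link vectors, which run from each white vertex to its pial counterpart. In clean, evoked head-cast MEG with an empirical Bayesian beamformer, they improve fit for almost everybody, while finer white-surface normals hardly help. With EEG and minimum norm, the order could be the same or quite different.

Start from surfaces with matching vertices. Thin the pial mesh by deleting vertices, then apply its surviving indices and triangles to the white mesh so that the pairs stay intact. At those white vertices, build three sets of lead fields, using downsampled normals, original-surface normals and (p − w)/‖p − w‖, where p and w are the paired pial and white coordinates.

Invert a few participants' data with all three, even if the directions look almost identical, and hold everything else constant. Subtract the downsampled-normal free energy from each alternative. Count differences above +3 as wins and those below −3 as losses.

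If one method wins consistently, use it for all thirty adults. Otherwise, keep your software's default.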